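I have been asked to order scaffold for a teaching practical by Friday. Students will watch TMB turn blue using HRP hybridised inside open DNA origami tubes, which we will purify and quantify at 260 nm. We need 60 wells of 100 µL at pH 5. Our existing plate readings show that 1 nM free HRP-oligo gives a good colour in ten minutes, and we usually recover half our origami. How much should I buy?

My first thought is 6 pmol, doubled for losses. But that treats one tube as one free enzyme. Absorbance counts empty tubes too, and confinement might slow the occupied ones. Even with four capture strands, tubes can be about fivefold slower with oPD and worse with TMB.

I cannot assume a loss, either. Well-loaded closed cages can raise turnover roughly tenfold with ABTS at pH 7.5. Results vary between labs for untested reasons, so I need to check our construct.

The order hangs on r, the rate per mole of origami divided by the rate per mole of free conjugate. I will pilot independent loadings from 0.1 to 40 nM in the class's TMB buffer and compare blank-corrected initial slopes. Tubes without capture strands, loaded and purified alike, will reveal enzyme carryover.

I then need 1/r nM per well, or 12/r pmol of scaffold allowing for recovery.

If Friday comes first, I could budget for 10–20 nM, meaning 120–240 pmol plus pilots and repeats. I will label that an unmeasured allowance and test the ten-minute colour before class.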